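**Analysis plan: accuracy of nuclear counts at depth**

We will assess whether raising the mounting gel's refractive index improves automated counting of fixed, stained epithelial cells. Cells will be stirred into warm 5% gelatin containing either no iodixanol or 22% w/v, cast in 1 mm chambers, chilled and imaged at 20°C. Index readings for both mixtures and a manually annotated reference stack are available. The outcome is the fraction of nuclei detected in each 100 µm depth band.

Premixing iodixanol is a problem when native collagen I must assemble into fibrils on warming, a process that 3% can block. Our matrix is gelatin set by chilling, and gelatin-containing mixtures still set that way at 22% iodixanol. We will therefore premix as planned and apply the routine tilt check before imaging.

For each chamber, we will calculate the detected fraction against manual counts in every band. We will then compare its decline with depth between formulations, treating independently cast chambers as replicates and reporting confidence intervals.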